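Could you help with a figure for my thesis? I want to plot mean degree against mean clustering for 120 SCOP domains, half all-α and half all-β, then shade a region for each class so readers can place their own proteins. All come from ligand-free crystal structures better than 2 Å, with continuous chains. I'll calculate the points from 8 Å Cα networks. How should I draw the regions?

Settle the cutoff before drawing anything. At 8 Å your clouds will overlap, whereas near 5.5 Å the same axes separate them. Going down to 5.0 Å loses that separation again.

Recalculate at 5.0, 5.25, 5.5, 5.75, 6.0, 7.0 and 8.5 Å, fitting a logistic regression on both averages and scoring held-out families each time. If only a sliver works, test chemical-interaction networks, which allow more latitude. Otherwise, plot the best cutoff, shade either side of the fitted boundary, and give the cutoff and working window in your caption.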